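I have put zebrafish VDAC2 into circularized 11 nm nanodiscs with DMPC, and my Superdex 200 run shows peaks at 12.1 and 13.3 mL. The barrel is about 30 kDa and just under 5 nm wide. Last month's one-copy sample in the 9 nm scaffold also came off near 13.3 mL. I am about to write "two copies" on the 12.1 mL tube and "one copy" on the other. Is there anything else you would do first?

I would reverse those labels for now. Two of your barrels fill the entire width of a roughly 9 nm bilayer. Because the belt's length is fixed, the second one ousts about 60 lipids, leaving a compact oval that could well emerge at 13.3 mL. Last month's sample had a shorter belt, so it can share that volume without sharing the copy number. There are few precedents to lean on, so freeze cryo-EM grids from each tube and count the barrels in the class averages before making the labels permanent.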